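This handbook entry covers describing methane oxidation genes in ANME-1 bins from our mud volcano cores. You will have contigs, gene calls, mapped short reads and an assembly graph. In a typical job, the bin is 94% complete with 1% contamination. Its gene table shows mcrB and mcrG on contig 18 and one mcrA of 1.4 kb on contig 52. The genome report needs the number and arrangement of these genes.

Examine the DNA before copying the count from the table. Some ANME-1 have both a 1.7 kb operon mcrA and a similar, isolated copy about 300 bp shorter. Assembly can break within the operon copy, plausibly because of the duplication, leaving a piece that gene callers ignore. Good completeness and contamination scores cannot exclude this. Steps 2 and 3 matter most.

1. Note how far each mcr gene lies from its contig ends. A short mcrA with sequence on either side was not shortened by a contig boundary.

2. Export contig 18 from mcrG to its downstream end, and run a six-frame search against full-length ANME-1 McrA. Align very short tails as nucleotides. Raw DNA is essential because uncalled fragments never reach the protein file.

3. Identify the genes around mcrA on contig 52. Flanking XerC/XerD-type tyrosine integrases, sometimes with COG4090 genes, mark the truncated copy. A tree is no substitute, because short copies can group with their full-length partners.

4. Align the short gene and any fragment to a complete mcrA. Pieces of one gene should be complementary, apart from assembler overlap. Shared positions with different neighbors indicate two loci.

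5. Inspect junction-spanning reads and the graph to test the joins. Compare the contigs' depth and taxonomy, since similar coverage and ANME-1 affiliation argue against misbinning.

6. Match the report to the evidence. With integrases and a fragment, write "probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." If the short gene runs off its contig and complements the fragment, one split gene remains plausible. If the tail is too short to search, write "copy number unresolved."

7. Confirm important cases by PCR or long reads, because the pattern rests on few metagenome-assembled genomes. Do not infer impaired methane oxidation. The short copy's function is unknown, and its origin from a mobile element is a hypothesis.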